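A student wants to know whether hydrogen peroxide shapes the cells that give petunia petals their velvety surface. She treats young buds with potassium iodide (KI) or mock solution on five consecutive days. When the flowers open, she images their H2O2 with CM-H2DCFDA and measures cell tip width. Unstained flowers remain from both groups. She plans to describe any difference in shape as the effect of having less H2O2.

**1. What does her interpretation overlook?**

KI may change superoxide too. In mature Arabidopsis petals, repeated dosing lowers the H2O2 signal but raises the superoxide signal, apparently because H2O2 restrains superoxide accumulation. Altered tips could reflect either change or both.

**2. What should she measure?**

She should divide sibling petals between 40 µM dihydroethidium (DHE), for superoxide, and 10 µM CM-H2DCFDA. Both need 30 minutes in 50 mM phosphate buffer, pH 7.4, and CM-H2DCFDA needs three washes. She should set DHE gain on KI petals, which may be brighter, and CM-H2DCFDA gain on mock petals, then check all groups and lock the settings. For each dye, she divides background-subtracted treated intensity by the mock equivalent. An additional group given 5 mM n-propyl gallate, a superoxide scavenger, should show reduced DHE.

**3. Must petunia behave like Arabidopsis?**

No. The rise rests on images, laboratories report mixed results, and neither dye is perfectly specific. Her own ratios must establish the direction. If DHE exceeds one while CM-H2DCFDA falls below one, she should report both changes without crediting H2O2 loss alone.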